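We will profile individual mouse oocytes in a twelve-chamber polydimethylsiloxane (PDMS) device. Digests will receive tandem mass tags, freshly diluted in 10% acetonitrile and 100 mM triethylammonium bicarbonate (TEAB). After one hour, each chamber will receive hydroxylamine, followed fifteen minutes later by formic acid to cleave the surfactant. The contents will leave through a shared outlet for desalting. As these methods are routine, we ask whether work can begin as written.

Review: The methods are routine in tubes, whereas this paragraph puts them inside silicone. Miniaturising a procedure changes what the reagents touch and where any gas can go, so even its housekeeping steps have to earn their place again.

The step at issue is the quench. Hydroxylamine followed by formic acid can leave PDMS channels bubbled and dark. The evidence is qualitative and comes from one platform, and acid-driven breakdown of hydroxylamine is only a proposed explanation. Still, a bubble in your shared outlet could hold up all twelve samples, and none can be prepared twice. You might then blame carbon dioxide from the bicarbonate and spend weeks changing buffers.

I would approve the work once Tris replaces hydroxylamine. With that quencher, the bubbling and darkening are avoided even though TEAB and 5% formic acid remain. Specify 200 mM Tris, pH 8, added at one third of the labeling volume, and one hour of shaking, since mixing on a chip is slow. Then add an equal volume of 10% formic acid and hold for 55 minutes at 40 °C to cleave the surfactant. Before committing oocytes, photograph a blank run, in which the acidified chambers should look as clear as they did after labeling.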